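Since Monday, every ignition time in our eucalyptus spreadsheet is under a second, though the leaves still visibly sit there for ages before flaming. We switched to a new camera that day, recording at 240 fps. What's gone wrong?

Most likely the conversion from video to seconds has gone wrong. Slow-motion files often play at 30 fps despite being captured at 240, which makes an eightfold error easy. Check these in order:

1. The slowdown is being corrected twice. If your software already reports real time and the sheet divides by eight, a 6 s ignition becomes 0.75 s. Remove the extra correction.
2. Seconds are being treated as frames. Dividing player time by 240 gives tiny values. Use the ignition frame minus the placement frame, divided by 240, on the original file.
3. The timestamp format has changed. Spreadsheets store times as fractions of a day, so 20 s appears as 0.00023. Multiply by 86,400.
4. If detection is automatic, it may be triggering on heater glow or light flicker, which is more obvious at 240 fps. Inspect the flagged frame, then tighten the detection region and require a sustained flame.

To tell these apart, film one leaf with a running stopwatch in view and process it as usual. A result eight times too small points to the first cause, 30 or 240 times to the second, and 86,400 times to the third. No consistent ratio suggests the fourth.

Keep the original videos, since you should be able to recover everything since Monday without burning more leaves.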